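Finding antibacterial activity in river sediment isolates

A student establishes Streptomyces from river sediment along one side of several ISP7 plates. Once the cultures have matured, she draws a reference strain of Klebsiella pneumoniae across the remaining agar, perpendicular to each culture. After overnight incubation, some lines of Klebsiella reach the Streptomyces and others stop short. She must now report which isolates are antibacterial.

Growth that reaches the producer does not establish inactivity. An indicator sometimes survives nearby while being suppressed farther away, a pattern seen with these organisms on ISP7. The student should therefore apply a 0.5 McFarland suspension uniformly by swab, both to test plates and to matching plates without a producer, and compare the streaks along their full length. She records the boundaries of every bare or thinned stretch and sums the two kinds of length separately. A negative report requires growth like the control's from end to end, even when the gap is 0 mm.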